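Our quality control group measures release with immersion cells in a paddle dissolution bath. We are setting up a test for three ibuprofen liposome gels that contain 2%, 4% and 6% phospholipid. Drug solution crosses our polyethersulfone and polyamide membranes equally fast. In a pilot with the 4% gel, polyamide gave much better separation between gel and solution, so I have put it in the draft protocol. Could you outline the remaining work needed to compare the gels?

Reopen the membrane choice first. The same gel behaved differently on two membranes, so the extra separation may reflect liposomes collecting on polyamide. An immersion cell holds the formulation against its membrane just as a Franz cell does, and a solution check misses this interaction in either device.

1. Test all three gels, especially the 6%, on both presoaked membranes at matching pore size. Use about six cells each, plus solution controls of matching strength and solvent.

2. Follow release for about eight hours, using the vessel volume and correcting for withdrawals. From the linear region of release per area against √t, take the slope as rate and the squared horizontal intercept as lag.

3. Measure retained ibuprofen after sonicating each chopped membrane in ethanol for 15 minutes.

4. Put confidence intervals on each gel's between-membrane rate ratio. A real drift with lipid content, or a changed order, signals interference.

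Abandon a membrane that slows, delays and retains more. Adopt one with consistently short lags and low retention, once you have checked the vessel fluid for escaped lipid.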